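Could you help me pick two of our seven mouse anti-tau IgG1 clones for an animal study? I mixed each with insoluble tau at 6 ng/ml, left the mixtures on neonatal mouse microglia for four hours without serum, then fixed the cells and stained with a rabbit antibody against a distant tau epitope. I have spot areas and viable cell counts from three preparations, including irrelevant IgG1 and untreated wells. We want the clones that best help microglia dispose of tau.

Look for clones that dim the cells. Staining shows uptake minus degradation, and Fcγ receptor engagement speeds lysosomal clearance. An effective IgG1 may halve the signal, whereas complexes that miss those receptors still enter, apparently linger, and can double it. Picking bright wells could select your worst clearers.

Calculate S, the above-background tau spot area per viable cell. Within each preparation, score 1 − S(clone)/S(irrelevant IgG1), and shortlist the highest. The supporting evidence is narrow, so retest those clones with anti-CD16/CD32 added 1.5 hours beforehand. Tau should rebound if the lowering depends on Fcγ receptors.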